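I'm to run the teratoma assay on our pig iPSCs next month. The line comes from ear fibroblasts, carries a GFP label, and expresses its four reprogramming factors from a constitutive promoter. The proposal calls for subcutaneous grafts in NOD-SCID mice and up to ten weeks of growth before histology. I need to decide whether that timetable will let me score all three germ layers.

Is there any reason to harvest early? There would be if these cells depended on doxycycline. Pig tumors of that kind can shrink within days of withdrawal, going by anecdotal evidence from just one line, and I'd be measuring daily and collecting within a week if they did. But our factors run from a constitutive promoter, so I have no inducer to take away. I'll keep the ten-week window, monitor routinely within our humane size limits, and score the three lineages in GFP-positive tissue by staining and histology.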